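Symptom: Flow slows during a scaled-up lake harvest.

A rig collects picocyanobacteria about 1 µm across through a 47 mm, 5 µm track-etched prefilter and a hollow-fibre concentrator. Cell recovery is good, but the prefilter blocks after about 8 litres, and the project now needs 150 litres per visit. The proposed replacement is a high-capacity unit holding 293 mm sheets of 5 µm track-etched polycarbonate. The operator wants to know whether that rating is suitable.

The replacement uses the same track-etched material at the same pore size, so keep the 5 µm rating.

Ratings become misleading when a membrane is exchanged for a fibrous cartridge. Fibres hold small cells within their depth, and even a pleated 20 µm cartridge can cost a third or more of a 1 µm population. That exchange calls for starting near 35 µm pleated polypropylene and selecting by measured recovery. Here, the cells still pass through discrete holes in a thin sheet, as they already do successfully. The slowdown comes from too little area, and ordinary scaling will address it.

1. Estimate the new capacity. Area rises with diameter squared, so (293 / 47)² gives about 39 times the area. In similar water, expect blockage at roughly 300 litres, comfortably above the 150 required. Use the holders' stated effective areas for a closer estimate.

2. Order the unit with its 5 µm sheets, including spares for turbid days.

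3. Wet a sheet and lay it flat on the support. Check the seal, because a crease or tear lets large organisms through.

4. Vent the trapped air and flush the unit with filtered lake water, so that the whole surface is available.

5. Start the pump gently and stay within the pressure used before. Change the sheet if flow drops markedly, since forcing water through can break fragile plankton.

6. Concentrate as usual, and log the routine cytometer counts. Recovery is concentration times volume for the concentrate, divided by concentration times volume for the incoming water.

7. Rinse the holder afterwards, and fit a fresh sheet for the next sample.

There is no need to screen coarser filters for this change. They would admit more unwanted plankton and give up the size cut that the membrane already provides.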